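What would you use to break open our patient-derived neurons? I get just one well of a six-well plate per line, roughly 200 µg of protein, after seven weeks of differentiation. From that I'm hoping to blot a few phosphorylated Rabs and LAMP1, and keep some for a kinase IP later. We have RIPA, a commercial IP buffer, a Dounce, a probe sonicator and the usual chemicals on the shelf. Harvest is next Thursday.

I'd lyse directly in the well with 1% Triton buffer, which extracts Rabs and LAMP1 well and generally preserves kinase activity (for LRRK1, see below). RIPA can compromise the IP kinase assay, while the Dounce and probe would lose too much of such a small sample.

1. Make 50 mM Tris pH 7.5, 150 mM NaCl, 1% Triton X-100, 10% glycerol, 1 mM EGTA, 50 mM NaF, 10 mM beta-glycerophosphate and 5 mM pyrophosphate. On Thursday, add protease inhibitors, 1 mM orthovanadate and, if available, 0.1 µg/ml microcystin-LR.

2. Rinse once with PBS, very gently because mature neurons peel off in sheets. If they lift, recover them with a brief spin.

3. Drain thoroughly, put the plate on ice, add 100 µl of buffer and scrape into a low-binding tube. That should give you nearly 2 mg/ml.

4. Leave on ice for 20 minutes, then spin at 17,000 g for ten minutes at 4 °C. Freeze the pellet too, so you can extract it in SDS if anything seems missing.

5. Measure protein by BCA on a few diluted microlitres. Put about 70 µg straight into sample buffer and snap-freeze the remaining 120 µg or so for the IP. Store it at −80 °C and thaw it only once.

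6. Load 10 to 15 µg per lane on a gradient gel and cut the membrane near 50 kDa, giving you LAMP1 at around 100 kDa and Rabs near 25 kDa from one lane. The Rabs comigrate, so use separate lanes for each, with phospho and total in two colours.

Your commercial IP buffer is a fine substitute if it has about 1% Triton or NP-40, no ionic detergent, and you add the same inhibitors.

Before Thursday, try the IP on 120 µg from expendable cells, as that is lean for an endogenous kinase. If yours is LRRK2, Triton is fine, and treating some with 100 nM MLi-2 for an hour also gives you a phospho-Rab specificity control.

If the IP is for LRRK1 activity, lyse every line in 0.3% (w/v) CHAPS instead and wash without Triton, which can lower its activity despite good recovery. CHAPS extracts only about half as much Rab7A, and neurons may behave differently, so check both readouts with each detergent in your trial.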